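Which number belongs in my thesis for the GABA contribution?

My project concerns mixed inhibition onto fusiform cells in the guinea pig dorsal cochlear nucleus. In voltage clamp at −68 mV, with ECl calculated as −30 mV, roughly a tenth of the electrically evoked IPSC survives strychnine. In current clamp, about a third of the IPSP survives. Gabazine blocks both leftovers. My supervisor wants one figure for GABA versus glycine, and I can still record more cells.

Accepted answer: Neither establishes the conductance share. IPSPs sum nonlinearly, and IPSCs weight each receptor by its own driving force. You can't get those forces from your recipe: actual reversals may be up to 30 mV or so more negative, with a 10–15 mV gap between the receptors. At −68 mV, that can shrink the apparent GABA/glycine ratio around threefold.

In each new cell, run a randomized family of 800 ms steps between −105 and +15 mV, with caesium and QX-314 in the pipette, shocking at 600 ms. Run it again under strychnine, and finish with gabazine to make sure nothing remains. Remove the background with a cubic fit that skips the response, then average the same window throughout.

Plot against command voltage minus junction potential minus total current times uncompensated series resistance. Fit splines and subtract strychnine from control to recover glycine. Your thesis figure is the GABA slope divided by the sum of both slopes, all at −60 mV.

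Not everyone finds separate reversals, so show your zero crossings, along with the stimulus and window.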